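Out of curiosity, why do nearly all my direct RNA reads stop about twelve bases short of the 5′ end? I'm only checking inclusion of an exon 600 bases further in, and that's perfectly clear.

That's normal for direct RNA sequencing. The RNA goes through the pore 3′ end first, with a motor protein on top feeding it in at a readable pace. The motor sits a short distance above the part of the pore that senses the bases, so when the 5′ end slips out of it, the last 10 to 15 nucleotides shoot through too quickly to be called.

An exon 600 bases further in is unaffected, so you can use your inclusion results as they are.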